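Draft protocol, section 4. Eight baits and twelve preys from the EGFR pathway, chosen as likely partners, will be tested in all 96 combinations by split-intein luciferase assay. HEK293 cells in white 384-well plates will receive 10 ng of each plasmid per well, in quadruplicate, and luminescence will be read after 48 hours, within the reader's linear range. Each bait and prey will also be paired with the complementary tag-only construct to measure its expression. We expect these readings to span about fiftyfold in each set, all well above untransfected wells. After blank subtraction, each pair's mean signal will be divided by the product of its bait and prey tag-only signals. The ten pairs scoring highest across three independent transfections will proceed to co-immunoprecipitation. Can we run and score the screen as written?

Let's start with whether the readings will be usable. The reader is linear, the controls should clear the blank, and quadruplicates across three transfections should contain pipetting noise. Dividing by values near zero is therefore not a serious worry. Tags could hinder some pairs, but we can tolerate a few misses in a shortlist.

Now we follow a bait molecule through the 48 hours. If it meets prey only occasionally, its chance of splicing rises with prey concentration, and total signal scales with bait times prey. For chance collisions and weak interactions, our denominator is sensible. But splicing is irreversible and uses each intein half once. With a good partner, much of the scarcer protein may be consumed, after which more of the abundant one adds little light. Since we chose likely partners, we cannot assume this will be rare.

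Would it change the ranking? Suppose two pairs both splice to completion, and one expresses both proteins fiftyfold less. It gives fiftyfold less light, but we divide by a number 2,500 times smaller, so it scores fifty times higher without interacting any better. That is the extreme case, but much less could reshuffle our top ten, and repeat transfections would reproduce the bias.

We could divide by the limiting partner's reading instead, but that assumes depletion and would favor abundant pairs if it isn't occurring. Nor can the 96 scores cleanly settle the matter, because affinity and expression both change between pairs. We need to vary expression within a pair.

I'm confident the plates can run as designed, but the scoring carries a real risk of rewarding poor expression. We should run them with a small bait and prey titration for a few bright and dim pairs, including matching tag-only wells at constant total DNA, and choose the ten only with a normalization that holds each pair's score steady across doses.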